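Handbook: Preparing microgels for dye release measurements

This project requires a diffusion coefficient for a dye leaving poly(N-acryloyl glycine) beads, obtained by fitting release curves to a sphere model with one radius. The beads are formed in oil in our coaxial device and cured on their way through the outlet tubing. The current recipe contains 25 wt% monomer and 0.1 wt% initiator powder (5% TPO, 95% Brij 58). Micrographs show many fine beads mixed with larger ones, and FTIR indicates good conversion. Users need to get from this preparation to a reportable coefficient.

1. Remake the beads before fitting. Diffusion time scales with radius squared, so one average radius misrepresents a broad mixture.

2. Cut the powder first, because this matters most. Its surfactant lowers interfacial tension and can make the nozzle jet, even though the beads cure well. Use the lowest tenfold dilution that gels reliably by photorheology. Without those data, use 0.001 wt%: disperse 10 mg in 10 g of water and take 10 mg of stock per gram of aqueous phase.

3. Retain 25 wt% monomer, near pH 3 and without calcium. Dilution and higher pH slow gelation, while calcium encourages satellite droplets.

4. Illuminate for about 20 minutes, and at least ten film gel times, so that the small dose suffices. At 3.6 mL/h total flow, 20 minutes requires 1.2 mL of tubing.

5. Confirm steady dripping, size about 100 beads in oil and repeat the FTIR, because these settings rest on one device. Aim for a CV below 10%, and extend exposure if conversion is low.

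6. Fit release using the radius measured in the release buffer, since the beads swell.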